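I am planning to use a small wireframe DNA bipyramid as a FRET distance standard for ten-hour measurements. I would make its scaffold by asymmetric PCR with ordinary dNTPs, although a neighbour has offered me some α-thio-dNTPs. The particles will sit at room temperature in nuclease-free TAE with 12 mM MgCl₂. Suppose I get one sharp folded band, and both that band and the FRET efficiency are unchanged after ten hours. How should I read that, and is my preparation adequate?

That result would mean your particles hold together for the time you need, and ordinary dNTPs are the right choice.

The substitution level becomes a concern when a particle needs protection from nucleases, as in serum. There, replacing 20% of each dNTP is the starting point, because 35% or more can impair folding and survival in small wireframe origami even while PCR works. Your particles will be in nuclease-free buffer, so there are no nucleases for phosphorothioate linkages to slow. Go ahead in the usual way.

1. Run asymmetric PCR with 1 µM forward primer, 20 nM reverse primer, 2 mM MgSO₄, 200 µM total ordinary dNTPs, and 1.25 U AccuStart Taq HiFi per 50 µL.
2. Gel-purify the scaffold and anneal it overnight with a tenfold staple excess in TAE with 12 mM MgCl₂. Fold a donor-only version alongside the doubly labelled one, and remove the excess staples from both.
3. Check folding on a gel beside the bare scaffold. Add atomic force microscopy if it is available.
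4. Hold replicates in your measurement buffer for ten hours, reading both versions at matched concentrations. Calculate efficiency as E = 1 − I(DA)/I(D), where I(DA) and I(D) are the background-corrected donor intensities with and without the acceptor.
5. Digest an aliquot with DNase at the end to find the signal from fully dismantled particles, and compare the initial and final bands of the undigested material.

A steady efficiency well above the digested value shows that the labelled sites have kept their spacing. FRET reports only on those sites, so the unchanged band adds useful evidence that the particle as a whole has stayed assembled. If you see both, accept the batch as stable for your ten-hour measurements and keep the unmodified scaffold.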